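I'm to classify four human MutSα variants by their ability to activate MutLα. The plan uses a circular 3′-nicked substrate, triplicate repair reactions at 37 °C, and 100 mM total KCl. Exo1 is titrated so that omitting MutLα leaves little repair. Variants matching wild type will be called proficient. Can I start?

Exo1 bypassing the endonuclease is the obvious worry, but the titration covers that.

What bothers me is declaring something sound from one comfortable condition. A weakness can stay invisible until a load is applied. Dilute gels look best for growing blood vessel cells on a still plate, yet break when shaken as droplets around organoids.

My buffer could be that still plate, letting a weakened variant pass as normal. With yeast proteins, 100 mM KCl can completely hide an activation defect that appears at 140 mM, even in truly endonuclease-dependent repair, perhaps because low salt steadies weak contacts. That rests on one mutant, so for human proteins it's a suspicion.

I'll run each variant beside wild type at 100 and 140 mM, counting storage-buffer salt, and lower the upper value if wild type weakens. I'll measure nicking at those same totals, and look for mutant-to-wild-type ratios that fall with salt before classifying anything.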